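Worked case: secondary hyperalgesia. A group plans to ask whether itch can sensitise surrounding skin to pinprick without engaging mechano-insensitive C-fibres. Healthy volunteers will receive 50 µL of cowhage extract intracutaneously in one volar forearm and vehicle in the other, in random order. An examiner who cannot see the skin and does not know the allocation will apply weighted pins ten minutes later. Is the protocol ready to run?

Examiner bias, the customary objection to sensory testing, is dealt with by the blinding.

The weaker link is that the design relies on a stimulus to leave one population of cells alone, while delivering it differently from the way that established this. Sparing can mean either that cells are insensitive or that the substance never gets to them. In the second case, a change of delivery can end it.

Here the population to be spared is the mechano-insensitive C-fibres, and the evidence for sparing comes from cowhage spicules. Injected fluid probably reaches deeper endings that the spicule tips miss. Any sensitisation would be credited to mechanosensitive fibres alone, although the supposedly excluded class had been active too. With no flare measurement, nobody would notice.

The protocol is therefore not ready. Injected cowhage extract recruits some mechano-insensitive fibres, enough to give an axon-reflex flare of around 14 cm², whereas spicules give around 1 cm². If a needle is unnecessary, use spicules. Otherwise replace the extract with 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both excite most mechanosensitive C-fibres and few, if any, mechano-insensitive ones, although the recordings behind this are limited. Add laser Doppler scans before injection and at 1.5 and 3.5 minutes, and review any trial with spreading flare before interpreting its pinprick scores.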